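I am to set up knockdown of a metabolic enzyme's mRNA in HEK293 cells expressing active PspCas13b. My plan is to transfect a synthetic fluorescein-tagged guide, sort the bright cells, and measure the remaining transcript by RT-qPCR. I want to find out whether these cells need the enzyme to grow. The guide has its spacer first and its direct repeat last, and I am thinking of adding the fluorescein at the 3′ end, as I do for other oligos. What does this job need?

That would put fluorescein on the repeat. Cy3 there wipes out RNA labeling by dead PspCas13b in zebrafish embryos, whereas synthetic guides with Cy3 on the 5′ spacer end beat unmodified transcribed ones. I can't tell from that whether fluorescein would hurt knockdown in cells, but I could be sorting bright cells full of useless guide. I'll compare 5′-fluorescein, 3′-fluorescein and unmodified guides, with the same spacer and dose, by RT-qPCR on unsorted cells. My first choice for the sort is 5′ fluorescein with the repeat left native.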